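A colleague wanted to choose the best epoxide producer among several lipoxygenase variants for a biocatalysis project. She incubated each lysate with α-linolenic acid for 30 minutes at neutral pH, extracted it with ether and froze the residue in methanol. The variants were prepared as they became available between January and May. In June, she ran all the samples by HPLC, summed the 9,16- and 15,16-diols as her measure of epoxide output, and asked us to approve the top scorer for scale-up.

The ranking is not ready, because it counts only epoxide that reacted with water. That would be reasonable for leukotriene A4, which hydrolyzes within seconds. However, some linolenate 15,16-epoxytriene apparently remains intact after an incubation and extraction like hers. Months in methanol can divert that remainder into two 9-methoxy-16-hydroxy isomers in a 1:1 ratio. Her scores may thus be low, and not necessarily by the same proportion.

She should reopen the 270 nm traces and look for matching peaks, which precede the 15,16-diol when reduced methyl esters are run on silica. Ultraviolet spectra cannot distinguish them from diols, but GC/MS can: their silylated methyl esters have a calculated mass of 410, against 468. She should label confirmed adducts as solvent artifacts, add them to the hydrolysis diols and rank again, remembering that double dioxygenation can also contribute 9,16-diols.

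No fixed correction is available, since the evidence comes from one enzyme system and the freezer reaction rate is unknown. Before scale-up, she should remake the leading candidates together and compare fresh, methanol-stored and dry acetonitrile-stored portions.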